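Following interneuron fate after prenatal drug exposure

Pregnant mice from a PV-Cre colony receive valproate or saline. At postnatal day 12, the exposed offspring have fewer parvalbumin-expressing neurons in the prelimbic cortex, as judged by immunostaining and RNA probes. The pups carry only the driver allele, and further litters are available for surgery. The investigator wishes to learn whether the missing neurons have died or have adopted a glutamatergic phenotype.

Begin by immunostaining Cre itself in exposed and saline pups at the planned injection age. Combine it with parvalbumin antibody in one series and parvalbumin probe in another. For each animal, calculate:

Marker-negative fraction = Cre-positive cells without parvalbumin / all Cre-positive cells.

Controls should give a few percent. An increase after exposure, with total Cre counts preserved, indicates that affected neurons remain open to viral labeling. Parvalbumin staining alone cannot reveal this, since recently silenced cells may retain enough Cre for recombination.

Inject a Cre-dependent herpes simplex vector promptly and collect about three days later. No reporter allele is required. Score every labeled cell for parvalbumin, GABA, and VGLUT1. Excluding parvalbumin-negative cells as nonspecific can erase much of the effect. Assess true leak in Cre-negative littermates, and assess death by apoptosis staining and total neuron counts.

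Retention rests on limited neonatal evidence and must be verified at each new age. Where Cre is absent, earlier injection or a permanent lineage label is necessary.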